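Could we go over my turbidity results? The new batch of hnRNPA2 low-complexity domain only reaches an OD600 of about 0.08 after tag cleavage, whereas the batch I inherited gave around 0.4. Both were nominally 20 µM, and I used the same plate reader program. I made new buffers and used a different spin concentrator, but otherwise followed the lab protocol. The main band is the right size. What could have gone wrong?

My best bet is that the new reaction contains less cleaved protein than you think, with a buffer difference close behind. Near the saturation concentration, a small change in either can cut turbidity fivefold. I'd check these in order:

1. The concentration may be low, especially if you measured it before concentrating, because this domain can stick to membranes or aggregate there. Spin both stocks at about 16,000 g for 10 minutes and remeasure A280, using the fusion's extinction coefficient. If you lost protein, return to the old concentrator type and mix between short spins.

2. The new buffers may differ in pH or salt. Compare their pH and conductivity with the old ones at assay temperature, and remake any that differ. Match the storage buffer carryover too, since a more dilute stock brings in more salt, glycerol or urea.

3. Cleavage may be incomplete, unless your gel already shows otherwise at the time of the reading. Uncut fusion stays soluble, so try fresh protease or a longer digest.

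4. The inherited batch may read high because of nucleic acid or aggregates. An A260/A280 near 0.6 is clean, whereas a value above about 0.8 calls for nuclease treatment and a high-salt repurification.

The quickest way to separate these is to cleave both batches in both old and new buffer on one plate, with uncut controls. Borrow a colleague's working buffer if the old one is gone. Read every few minutes at equal well volumes, since turbidity can peak and fall as droplets settle, then run each whole reaction on a gel. Low turbidity that follows the buffer implicates the buffer, while faint or uncut bands point to concentration or cleavage. Check by microscopy that the 0.4 sample really contains round droplets.

If everything matches, titrate both batches from 10 to 40 µM. Repurify with the original concentrator if the new one still lags and the old one proves clean.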